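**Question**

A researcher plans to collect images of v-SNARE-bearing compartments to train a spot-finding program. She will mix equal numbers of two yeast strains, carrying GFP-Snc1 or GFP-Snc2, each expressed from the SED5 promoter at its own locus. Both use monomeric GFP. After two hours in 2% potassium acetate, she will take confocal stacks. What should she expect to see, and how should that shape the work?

**Model answer**

False puncta caused by the tag sticking to itself are a common concern, but monomeric GFP makes them unlikely.

Pooling the strains assumes that related proteins with a common task give equivalent pictures. Yet the ability to do the same work says little about where each accumulates under stress. A pooled sample may therefore contain two populations that differ only in what was labelled.

That is the case here, although the direction must be known from observation, since the cause is unknown. More than 95% of the GFP-Snc1 cells will look diffuse. The GFP-Snc2 cells will typically show a few bright, enlarged puncta, corresponding to a remodelled trans-Golgi network. Roughly half of the mixture will thus appear to lack compartments, which could be mistaken for cell-to-cell variation in the starvation response.

Because the reporters aren't interchangeable at low expression, she should train on the GFP-Snc2 strain, and image Snc1 separately if she wants a comparison. To annotate spots as trans-Golgi network, she needs an integral membrane marker, since peripheral Golgi proteins may detach in starved cells. She should add Drs2-3×mCherry, expect one to three foci in most cells, and verify their overlap with Snc2.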